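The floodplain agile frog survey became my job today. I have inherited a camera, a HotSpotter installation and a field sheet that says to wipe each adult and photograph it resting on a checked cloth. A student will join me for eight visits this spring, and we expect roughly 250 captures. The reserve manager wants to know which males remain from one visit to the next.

What will the software actually see? On a resting frog, much of the leg banding is folded away. Wiped skin still has bumps and muscle contours, whose shadows can pass for pigment even if I block the sun. The cloth could attract matches too.

Putting the frog under water deals with most of the shadowing and sheen, so I'll swap the cloth for a plain basin of shallow, amphibian-safe water and bring a rinsing bucket. But a loose frog will kick into a new position for every frame. That gives my student a job: hold both ankles, dip the animal briefly with its back up, and bring the legs softly rearwards, without rotating them or locking the knees. Fingers must stay clear of the bands. I'll shoot squarely through calm, clean water, with an umbrella up and no flash.

I expect the right male to come first more often, though the evidence is from indoors. I'll search the full catalogue with recaptures I have verified independently, and let their ranks tell me how many suggestions to check by eye.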